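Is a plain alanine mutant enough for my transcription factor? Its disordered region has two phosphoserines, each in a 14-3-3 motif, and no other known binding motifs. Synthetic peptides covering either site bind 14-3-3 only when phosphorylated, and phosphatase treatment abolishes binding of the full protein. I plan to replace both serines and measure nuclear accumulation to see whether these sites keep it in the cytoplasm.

Check first what the partner recognises, which your peptides have already shown to be the phosphorylated site itself. Alanines mislead when a partner such as DYNLL1 grips an unphosphorylated stretch, where even changes beside the anchor can weaken binding. There you would preserve the whole footprint and test its sites separately, alone and combined. Here, losing 14-3-3 is exactly what losing the phosphates should do. Go ahead with your double mutant, confirm comparable expression and loss of binding, and compare its nuclear signal with wild type.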